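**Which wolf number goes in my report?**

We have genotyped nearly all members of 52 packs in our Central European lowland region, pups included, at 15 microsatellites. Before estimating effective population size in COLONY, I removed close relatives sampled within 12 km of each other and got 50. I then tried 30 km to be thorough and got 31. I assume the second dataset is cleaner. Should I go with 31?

**Best answer:** Favour 50. Although removing more kin should theoretically raise effective size, thinning a near-census beyond territory scale can cut it by a third or more. Keep the distance near one home range, about 10-15 km for your wolves, and check against demography. In European wolves, effective size roughly equals pack number, so your 52 packs support the 12 km result.

Evidence for this drop is thin and its cause untested. Report both runs with their sample sizes, and randomly subsample the larger dataset to match the smaller to see whether sample loss explains the gap.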